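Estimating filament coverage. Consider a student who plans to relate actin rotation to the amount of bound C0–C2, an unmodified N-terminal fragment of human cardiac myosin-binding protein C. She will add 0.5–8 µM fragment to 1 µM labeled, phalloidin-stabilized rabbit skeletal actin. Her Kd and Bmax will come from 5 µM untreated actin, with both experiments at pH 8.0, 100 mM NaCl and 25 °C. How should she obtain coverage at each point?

Binding constants sometimes fail to carry over between these conditions: the shorter C0–C1 fragment reaches only about half its predicted coverage. The student, however, is using C0–C2 below 10 µM, where direct measurement and prediction agree under her conditions. The ordinary calculation therefore serves. Coverage v satisfies v = Bmax × L/(Kd + L), where the free concentration L equals added fragment minus v times the actin concentration. She should solve this at each point with actin set to 1 µM, and plot rotation against the result.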